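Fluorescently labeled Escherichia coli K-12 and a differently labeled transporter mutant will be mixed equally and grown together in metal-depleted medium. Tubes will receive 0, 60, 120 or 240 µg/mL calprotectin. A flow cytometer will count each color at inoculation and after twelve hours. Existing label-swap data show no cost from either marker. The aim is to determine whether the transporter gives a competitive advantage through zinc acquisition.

The primary endpoint will be the change in log mutant-to-parent ratio across doses in tubes containing 25 µM manganese and no added zinc. This exceeds the top dose's manganese capacity of about 10 µM. Without that surplus, calprotectin could deprive both competitors of manganese, stalling them together and leaving the ratio flat despite a true zinc defect. Unsupplemented and zinc-supplemented tubes will serve only as controls. Since the approach has not worked uniformly across labs, the operator should first verify that the parent grows well with this much manganese.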